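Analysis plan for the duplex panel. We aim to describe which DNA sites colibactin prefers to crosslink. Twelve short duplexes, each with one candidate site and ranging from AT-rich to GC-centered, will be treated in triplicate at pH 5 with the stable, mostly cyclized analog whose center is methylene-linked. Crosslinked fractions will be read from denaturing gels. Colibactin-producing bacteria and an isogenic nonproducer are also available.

Analog rankings will not be assumed to represent colibactin. At pH 5 this analog robustly crosslinks GC-centered sites that bacterial colibactin at pH 7.4 barely touches. We will first compare both agents at subsaturating doses on an AT-rich site and a version with both central pairs GC, including vehicle and nonproducer controls. The analog will run in both its buffer and the bacterial medium. We consider its missing central charge the leading explanation, but rejection of GC centers in medium would turn us toward assay conditions. Unless rankings and mapped reacting bases agree, we will report the bacterial ranking.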